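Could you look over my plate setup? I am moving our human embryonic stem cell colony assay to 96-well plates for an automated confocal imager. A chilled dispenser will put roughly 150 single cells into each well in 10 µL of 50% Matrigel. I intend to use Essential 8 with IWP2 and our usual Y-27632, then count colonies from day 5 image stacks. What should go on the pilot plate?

Use the pilot to settle the seeding medium. Y-27632 protects cells on flat surfaces, but many still die when dispersed thinly through gel in Essential 8, which has no albumin. With only 150 cells per well, those losses could leave your imager very little to count.

Make your default medium Essential 8 with 1% (w/v) serum albumin, 10 µM Y-27632 and 2 µM IWP2. Suspend the cells in it before mixing with an equal volume of Matrigel. Let the dispensed gels set for 30–60 minutes in a humidified 37°C incubator, then cover them with the same medium. Drop the albumin at 24 hours, keeping IWP2 and, for now, Y-27632.

The pair should support survival about as well as 10% CloneR, although the benefit has not been consistent between labs. Give at least three wells each to inhibitor only, albumin only, the pair, and CloneR, all with IWP2. Compare 100 × colonies / cells dispensed on day 5 before fixing your protocol.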